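An electrophysiologist would naturally assume that a current strong enough to set a whole network bursting already fires the cells receiving the input directly. In auditory brain slices, most of those cells often need more. A few excitable neurons probably ignite the bursts early.

Likewise, bright cells in a fly gut show that the standard Notch reporter works, yet it misses real, weaker signalling in stem cells. In each case, the most readily seen response says little about those still below threshold.

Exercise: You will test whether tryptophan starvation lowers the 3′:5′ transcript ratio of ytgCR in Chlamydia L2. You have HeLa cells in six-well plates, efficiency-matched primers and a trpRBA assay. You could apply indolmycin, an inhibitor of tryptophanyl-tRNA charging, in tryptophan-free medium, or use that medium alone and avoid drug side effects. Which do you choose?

Solution: The options differ in severity, and a sensitive marker can approve both while only one reaches the process under study. Here trpRBA corresponds to the burst or the bright cell, and the falling ratio, called polarity, to the overlooked cells. The gentler option invites a false negative. As with the slice, the cure is stronger input, whereas the fly needs a better reporter.

Choose indolmycin. Medium alone can induce trpRBA roughly 100-fold without ytgCR polarity, so induction proves too little. Apply 120 µM from 8 to 28 hours after infection, with vehicle and replete controls. Verify polarity itself through a fall in ytgD:ytgA relative to replete wells.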